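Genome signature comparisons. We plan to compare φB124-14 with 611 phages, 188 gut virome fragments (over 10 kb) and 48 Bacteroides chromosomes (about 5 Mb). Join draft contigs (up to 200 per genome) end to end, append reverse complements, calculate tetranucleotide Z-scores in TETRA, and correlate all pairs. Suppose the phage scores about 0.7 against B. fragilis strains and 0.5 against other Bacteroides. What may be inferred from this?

TETRA scores each of the 256 tetranucleotides against the count expected from its shorter component words. Correlating these scores compares patterns of over- and under-representation, and appending reverse complements removes strand bias. Phages tend to acquire their hosts' patterns through shared mutational and selective pressures.

Joining contigs does create false words, but only three per junction per strand. Two hundred contigs give about 600 among five million, or roughly 0.01%, which is far too few to produce a correlation gap of 0.2. The chromosomes are also similar in length, so their signatures are comparably precise.

We may therefore infer that φB124-14 resembles B. fragilis in tetranucleotide usage more than it resembles the other Bacteroides sampled. This supports B. fragilis, or a close relative, as its likeliest long-term host among them, with the 0.5 values consistent with a signature shared across the genus. The inference concerns evolutionary association, while the particular strains it can infect depend on their receptors and defences.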